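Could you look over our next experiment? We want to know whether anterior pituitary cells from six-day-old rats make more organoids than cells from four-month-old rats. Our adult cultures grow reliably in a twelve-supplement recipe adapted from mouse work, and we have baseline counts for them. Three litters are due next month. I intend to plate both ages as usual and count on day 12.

Add a second medium before those litters arrive. In mice, the rich adult recipe holds neonatal cells back so strongly that a large age difference can almost vanish. Your rats could give the same misleading tie.

Divide every suspension, from both ages, between your complete recipe and the same base containing just RSPO1, EGF, SB202190 and cholera toxin at your current doses. Plate 10,000 cells per dome from at least three independent preparations per age, and count everything on day 12.

Compare ages within each medium and test the age-by-medium interaction, with preparation as a random effect. If the reduced recipe raises pup yield and preserves adult yield, make it your main comparison. Falling adult counts would exaggerate the ratio. Also divide yield by the number of SOX2-positive cells plated, and confirm that the organoids are SOX2-positive and hormone-negative.

This recipe rests on limited mouse evidence, so treat your first run as its test in rats. If it fails, omit supplements individually, keep those whose removal lowers yield, and try that combination at both ages.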